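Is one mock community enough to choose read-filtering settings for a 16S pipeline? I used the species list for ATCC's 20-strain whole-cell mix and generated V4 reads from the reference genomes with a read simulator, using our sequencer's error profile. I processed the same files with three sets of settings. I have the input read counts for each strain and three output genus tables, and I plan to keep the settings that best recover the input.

Score each output directly against your input read counts, and keep the closest, as you planned. A second supplier's mock is needed when real cells are extracted, because a particular preparation can miss its label with every kit. The physical ATCC product can do that with Bacillus. Your reads came from a simulator, so no cell preparation was involved and their composition is known exactly.

Sum the input counts by genus and divide by the total to get expected shares. These are already read shares, so they need no further adjustment for 16S copy number. Convert each output to shares too, then calculate Bray-Curtis dissimilarity as half the sum of the absolute differences from the input.

Check the observed-to-expected ratio for each genus, and look for missing genera among reads assigned only to family. Choose the settings with the lowest dissimilarity, breaking near ties by fewer spurious genera and more retained reads. Simulated errors only approximate real ones, so check read retention on your first real run.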